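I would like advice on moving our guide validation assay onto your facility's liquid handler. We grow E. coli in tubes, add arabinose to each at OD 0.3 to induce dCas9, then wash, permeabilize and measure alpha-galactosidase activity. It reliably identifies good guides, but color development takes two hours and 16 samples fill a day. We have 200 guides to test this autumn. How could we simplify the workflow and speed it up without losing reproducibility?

I would move to 96-well plates and first try leaving out the arabinose. Catching each culture at OD 0.3 is the hardest step to automate, and ranking guides only requires steady-state knockdown, for which uninduced pBAD can leak enough dCas9. Arabinose may also be slowing your color development, since it can suppress catabolite-sensitive genes, possibly including native melA.

Leak depends on plasmid, strain and medium, so pilot non-targeting, intermediate and strong guides with and without arabinose in your final medium. If they separate well without it, omit it. Otherwise, add it at inoculation, titrating up from very low doses that preserve control activity.

Grow three colonies per guide overnight, then dilute 1:200 into 500 µL of medium with antibiotics and any inducer the enzyme needs in deep-well plates. Use a breathable seal, shake at about 900 rpm on a short-throw shaker, and harvest everything together when the controls reach mid-log. If you need arabinose and early induction slows growth, add it to all wells at a fixed time instead. M9 with glycerol and casamino acids has little background color, so it should also let you drop the wash.

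Have the robot sample for OD600, mix 20 to 50 µL of culture with permeabilization buffer, and add substrate. Replace any chloroform or toluene with a mild detergent, since both attack polystyrene. Assuming you use the nitrophenyl substrate, read A405 every minute or two for 20 to 30 minutes and divide the linear slope by OD. Slopes are usually measurable well before the color looks strong.

If the enzyme is E. coli MelA, check your buffer, because it needs NAD+, manganese and reducing conditions, and loses activity when cells are opened. Try about 1 mM each of NAD+, manganese chloride and DTT, freshly added to HEPES near pH 8. The native gene also needs melibiose induction. If development stays slow, incubate plates in parallel and stop them with carbonate, adding EDTA first to keep manganese from precipitating. If the enzyme is only a reporter for your target sequences, a fluorescent fusion would eliminate the chemistry altogether.

Your 200 guides in triplicate fit on eight plates, with blanks and non-targeting, intermediate and strong controls on each. First run 16 previously scored guides on two separate days. If the ranking matches the tubes, the full set should take about a week.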